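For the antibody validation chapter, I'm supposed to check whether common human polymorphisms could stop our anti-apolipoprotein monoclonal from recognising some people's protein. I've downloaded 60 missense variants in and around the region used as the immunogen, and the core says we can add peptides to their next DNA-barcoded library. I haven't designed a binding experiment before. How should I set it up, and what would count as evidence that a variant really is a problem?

Compare each variant with an otherwise identical reference peptide, map the epitope in the same experiment, and confirm any losses on full-length protein.

First check that the antibody recognises a linear sequence. A peptide immunogen or a good reducing Western blot is encouraging. If it needs folded or lipid-bound protein, go straight to recombinant variants or genotyped plasma.

Assuming 30-mers, I'd request the following:

- Make variant and reference pairs with each site near the start, middle and end. With three DNA encodings each, that is at most 1,080 library members.
- Tile the reference region every two or three residues to locate the epitope, adding an alanine scan if space allows.
- Include about 20 scrambled negatives and the core's usual positive control.

Check residue numbering before ordering, because databases count the signal peptide while apolipoprotein papers often don't.

Ask for triplicates at 0.1, 1 and 10 µg/mL antibody, plus beads-only wells, an isotype control and input sequencing. The titration matters because excess antibody can hide weaker binding. Use protein G beads for mouse IgG1.

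Divide each variant's input-normalised enrichment by its matched reference's, using only pairs where the reference is well above background. If neither binds, that pair tells you nothing. Set your threshold beforehand. I'd flag a drop of at least threefold that repeats across encodings and across windows containing the epitope, at a non-saturating concentration. Expect real losses to cluster in the epitope, though changes outside it can also move enrichment either way.

Take care with variants that introduce a lone cysteine, which tends to lower enrichment in this assay even far from the epitope and could give a false alarm. If you have any, order a serine version of each and a few controls with cysteine at distant flanking positions. A similar drop in those controls, with serine tolerated, suggests a general cysteine effect that may not apply to the protein.

A flagged variant becomes a demonstrated problem when full-length variant protein or carrier plasma under-reads in your intended assay, with the amount checked using an antibody to another epitope. Heterozygotes may still give about half the signal, so recombinant protein or homozygous samples are clearest.

Finally, report gnomAD frequencies by ancestry to show who could be affected. If nothing drops, conclude that these variants don't impair peptide recognition, since effects on folding or modification remain untested.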